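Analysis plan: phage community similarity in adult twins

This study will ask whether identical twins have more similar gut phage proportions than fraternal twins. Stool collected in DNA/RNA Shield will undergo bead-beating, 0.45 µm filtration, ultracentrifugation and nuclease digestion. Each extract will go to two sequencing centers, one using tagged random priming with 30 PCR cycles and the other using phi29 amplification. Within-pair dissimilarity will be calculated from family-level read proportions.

Before shipping, we will retain part of every extract. Both the tagged protocol (SISPA) and phi29 amplification (MDA) can give about nine Microviridae reads in ten from stool prepared this way, so concordance between centers will not count as validation. Because findings vary by laboratory and few donors have been tested both ways, we will check six extracts directly.

Short qPCR assays at several positions per genome will give R, the copies of a resident Microviridae phage divided by those of a dsDNA phage. For each center, we will calculate R after amplification divided by R before. Values above one, beyond assay variation, suggest skew that could make twins look misleadingly alike.

Why would such different chemistries give the same dominant family? The cause is unknown. SISPA might share MDA's preference for ssDNA, or the extracts might already be rich in Microviridae, naturally or through loss of larger phages during preparation.

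If R is unchanged, we will review enrichment before interpreting twin similarity. If either center raises R, we will calculate dissimilarities from unamplified measurements.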